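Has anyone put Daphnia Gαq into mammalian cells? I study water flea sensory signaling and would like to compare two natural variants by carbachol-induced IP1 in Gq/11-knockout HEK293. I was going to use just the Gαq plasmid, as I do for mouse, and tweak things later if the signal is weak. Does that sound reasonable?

Best answer: I would add RIC-8A and M3 together right away (2 µg and 0.6 µg, with 3 µg Gαq and 2.4 µg empty vector per 10 cm dish). With nematode Gαq, you can get nothing from the plain transfection, nothing from either extra, and a real response from the pair. Tweaking piecemeal would miss that. Reports are mixed and Daphnia may behave differently, so test all four combinations, each against its own no-Gαq control. Compare your variants only in a condition that reproducibly gives dose-dependent IP1 above that control.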